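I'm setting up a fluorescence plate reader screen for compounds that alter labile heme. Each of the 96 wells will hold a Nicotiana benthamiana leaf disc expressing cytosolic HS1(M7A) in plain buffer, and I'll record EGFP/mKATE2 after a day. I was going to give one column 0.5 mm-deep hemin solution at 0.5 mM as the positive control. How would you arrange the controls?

HS1(M7A) in these discs shows no detectable response to surfactant-free hemin, so good plates could look like failures. Fill one column with 1 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, which boosts heme and reduces the ratio. Fill another with 250 µM gabaculine in PBS, which does the reverse. Include both buffers, and incubate for 24 hours in darkness.

Experience with hemin varies between groups, so pilot it on your discs, rinsing before reading and requiring repeatable drops below vehicle and quick-dip controls. Meanwhile, judge plates by the two pathway treatments.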